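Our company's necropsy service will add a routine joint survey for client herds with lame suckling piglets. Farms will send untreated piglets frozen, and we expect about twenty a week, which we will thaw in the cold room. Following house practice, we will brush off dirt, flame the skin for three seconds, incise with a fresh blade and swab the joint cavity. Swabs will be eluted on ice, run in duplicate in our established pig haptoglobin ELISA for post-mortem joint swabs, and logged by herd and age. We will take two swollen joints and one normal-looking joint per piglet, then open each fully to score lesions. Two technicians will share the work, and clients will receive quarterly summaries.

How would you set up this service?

Freezing and flaming would deserve close attention if the swabs were going for culture, but the target here is a fairly robust protein. Haptoglobin should survive one freeze and a cold-room thaw, and elution on ice limits further degradation. Three seconds of flame on intact skin is unlikely to heat the cavity enough to denature it, even in a small piglet. Swabbing before opening the joint fully also keeps blood and surrounding tissue fluid to a minimum.

Thawing does release haemoglobin, which binds haptoglobin and can affect some assays. This is the point I am least certain about, but your ELISA is already established for post-mortem joint swabs, where lysed blood is an ordinary part of the sample. The normal-looking joint also goes through the same freeze and thaw, so I see little reason to revalidate the assay.

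Haptoglobin rises in the circulation with inflammation anywhere, and baseline levels change during the suckling period. A high reading alone could therefore mislead, but the comparison joint and the age records give you the context to interpret it. That joint may occasionally be affected in a piglet with polyarthritis, which opening and scoring it should usually reveal. Swab uptake will vary, making small differences unreliable, though marked inflammation should still stand out. Freezing spoils fine histological detail far more than the pus, fibrin and cartilage damage you will be scoring.

The workload comes to about sixty joints and 120 sample wells a week, which is manageable for two technicians following the same house procedure. Quarterly pooling should also make the small submissions from individual herds more informative.

I would set up the service as you have described it. It should give clients a useful account of joint inflammation and lesions among their submitted lame piglets, by herd and age.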